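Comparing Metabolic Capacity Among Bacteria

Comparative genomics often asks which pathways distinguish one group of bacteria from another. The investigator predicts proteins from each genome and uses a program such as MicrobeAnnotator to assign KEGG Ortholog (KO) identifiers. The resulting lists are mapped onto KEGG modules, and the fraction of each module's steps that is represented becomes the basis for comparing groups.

The customary precaution is to trust only KOfam-derived assignments. This still overstates completeness, because MicrobeAnnotator v2.05 accepts even chance matches whenever a profile lacks a bit score threshold. Unless your version handles such profiles, exclude their KOs first, or require each hit to reach the lowest score among the sequences that built the profile.

Existing thresholds can also reject real homologs. To recover these, examine an unannotated protein's unfiltered matches, retain those reaching half the threshold with e-values of 1e-5 or less, and annotate it only if exactly one KO remains.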